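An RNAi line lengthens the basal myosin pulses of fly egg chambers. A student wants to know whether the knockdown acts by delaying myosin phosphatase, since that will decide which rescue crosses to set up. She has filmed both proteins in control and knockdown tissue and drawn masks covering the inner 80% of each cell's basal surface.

Phosphatase gathers at myosin patches while its basal total barely changes. If a patch occupying fraction p gains ΔI evenly from the remainder, that remainder dims by ΔI × p/(1 − p). Averaging over an enclosing mask of fraction f gives ΔI × p(1 − f)/[f(1 − p)]. With p = 0.2, her masks retain about 6% of the pulse.

She should therefore fix a small square within each registered cell's brightest time-averaged medial myosin patch, check for local oscillation against a flat whole-cell mean, and compare genotypes using local cross-correlation delays.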